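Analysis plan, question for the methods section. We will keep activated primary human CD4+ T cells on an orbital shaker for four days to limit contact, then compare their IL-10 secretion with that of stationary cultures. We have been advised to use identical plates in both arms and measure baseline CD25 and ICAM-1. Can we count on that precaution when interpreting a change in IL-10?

Yes, for two purposes: it removes plate format as a difference and shows whether shaking shifts these markers. It does not restore them. Rocking can lower both even with IL-2 present, so IL-10 alone could mislead us about contact. Laboratories report differing results, so we will test our own shaker.

1. Activate cells from about three donors, and divide each culture between identical stationary and shaken plates, matching volume, density and feeding.
2. Verify that shaking reduces clusters and preserves viability.
3. Stain untreated cells at the split, near 48 hours and on day four. Record percent positive and intensity across all live cells.
4. Compute log2(shaken intensity / stationary intensity) per donor and marker. Set the final donor number from the mean and spread.

If both markers hold steady in the full donor set, we will analyze IL-10 as planned and report their stability. If either moves in either direction, we will report that the IL-10 difference may reflect agitation and cell state as well as contact.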